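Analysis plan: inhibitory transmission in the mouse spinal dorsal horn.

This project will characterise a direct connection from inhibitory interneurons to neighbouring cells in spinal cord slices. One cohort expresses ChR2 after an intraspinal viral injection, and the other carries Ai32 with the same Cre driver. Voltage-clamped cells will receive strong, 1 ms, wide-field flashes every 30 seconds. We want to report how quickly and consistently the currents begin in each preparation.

Predictions. We expect a longer mean latency with Ai32 and similarly low jitter in both cohorts. Weaker expression may postpone the axonal spike, but under strong light the postponement should be nearly identical on every sweep. Scaling the expected jitter up with latency would therefore overestimate it.

Measurement. Irradiance, temperature and blockers will be matched. Latency will run from flash onset to current onset on individual sweeps, since averaged traces conceal variability. Each cell will contribute a mean latency and a jitter, defined as the standard deviation of its latencies. Plots against sweep number will screen for drift.

Comparison. The two measures will receive separate Mann–Whitney tests and confidence intervals. Pilot cells will set the expected latency offset. Latencies will remain separated by cohort even if amplitudes are pooled.

Contingency. Support for unchanged jitter comes from a single brain pathway, so we will use the confidence interval to judge how large a difference remains possible here. Raised jitter or failures will prompt a light-power series and consideration of polysynaptic recruitment.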